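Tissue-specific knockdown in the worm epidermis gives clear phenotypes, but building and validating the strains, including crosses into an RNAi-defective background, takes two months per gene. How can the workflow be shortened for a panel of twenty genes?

Build the tissue specificity into one strain and deliver all twenty knockdowns by feeding. An rde-1 mutant with rde-1 restored only in the epidermis needs validating once, after which each gene costs only a bacterial clone. The panel should take four to six weeks with the strain in hand.

The CGC distributes suitable strains, such as NR222, which uses the lin-26 promoter. Its rde-1(ne219) background retains some RNAi activity, so prefer a null such as ne300 where strict specificity matters. If you need a reporter, cross it in once. You may also be able to use an epidermal rescue strain you have already validated.

Take clones from the Ahringer or Vidal library and sequence them, cloning 500 to 1,000 bp of coding sequence into L4440 for any that are missing. Grow them in HT115, seed plates containing 1 mM IPTG and 25 µg/ml carbenicillin, and induce overnight at room temperature. Feed L4 mothers and score their progeny, and start synchronised L1s in parallel to bypass embryonic lethality. If larvae arrest too early, dilute the culture with empty-vector bacteria.

Validate with an epidermal target such as bli-1 or dpy-7, which should give a phenotype, and the muscle gene unc-22, which should not. Include empty vector and a positive control in every batch, and score three replicates blind. Feeding the panel to wild type alongside helps distinguish ineffective clones from genes acting elsewhere, while the unrescued rde-1 mutant reveals leakiness.

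Save individual strain building for the best few hits. Confirm them first with a second, non-overlapping fragment, and treat negatives as inconclusive. For genes that resist feeding, inject an epidermal hairpin directly into the same rescue strain, which avoids crosses. To separate hypodermis from seam, you may not need a mutant background at all: an intron-spaced hairpin driven by dpy-7syn1, a variant lacking the native promoter's weak seam activity, can silence the hypodermis and spare the seam despite systemic RNAi. Spread varies between labs, so check first with a GFP hairpin against reporters in the hypodermis, seam and any other tissue you need spared. When timing or rapid protein loss matters, add an auxin degron by CRISPR directly in an epidermal TIR1 strain.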